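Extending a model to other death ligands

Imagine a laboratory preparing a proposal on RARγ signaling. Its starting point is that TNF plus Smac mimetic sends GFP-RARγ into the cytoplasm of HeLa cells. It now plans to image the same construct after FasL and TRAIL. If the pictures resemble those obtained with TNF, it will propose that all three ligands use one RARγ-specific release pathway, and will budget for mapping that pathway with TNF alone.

The budget depends on something these pictures cannot show. RARγ reaches the cytoplasm largely without RARα in some death settings and together with it in others. Which pattern, if either, FasL and TRAIL produce has not been established.

The essential addition is RARα imaging under every treatment. Use the same HeLa stock and GFP labeling, establish resting localization, and run vehicle and the TNF cocktail beside the new ligands. Sample all groups at matched times before rupture, including two hours.

Interpret each ligand separately. If RARγ alone moves, release is selective relative to RARα. If both move, introduce an inert nuclear reporter. Loss of that reporter points toward general leakage or transport failure, whereas retention points toward regulation of both receptors. If neither moves, verify that the ligand worked and look later.

Even two selective responses need not use one pathway. The proposal should therefore fund the paired imaging first, followed by single-ingredient, inhibitor and mutant experiments for each treatment that releases RARγ selectively.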